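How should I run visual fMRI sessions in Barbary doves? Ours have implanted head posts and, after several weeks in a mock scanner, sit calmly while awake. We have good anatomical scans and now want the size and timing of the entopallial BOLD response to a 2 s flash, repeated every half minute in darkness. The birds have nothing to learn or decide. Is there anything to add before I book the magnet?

**Accepted answer:** Add water, because calm birds in darkness doze, and closed eyes should shrink your average. With ethical and veterinary approval, remove water overnight, deliver a sip at the beak during every flash, and restore access afterward. Require no response. Under rigid fixation, drinking barely moves the head. Rewards do recruit other brain areas, so log jaw movements with a piezoelectric sensor and analyze only the entopallium, reporting the response as light plus water. This advice rests on practical experience with pigeons, so check motion and reduce their 0.2 ml sip to suit your doves.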